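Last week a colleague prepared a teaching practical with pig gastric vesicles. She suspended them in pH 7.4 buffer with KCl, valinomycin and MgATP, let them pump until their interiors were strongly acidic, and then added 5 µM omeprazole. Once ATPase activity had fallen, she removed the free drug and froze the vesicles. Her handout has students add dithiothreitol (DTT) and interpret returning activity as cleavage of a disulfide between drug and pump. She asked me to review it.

Her interpretation is sound. Recovery with DTT becomes doubtful when omeprazole meets a protein at neutral pH without ever passing through acid, because it can then form a reduction-resistant cysteine adduct, probably through a carbon-sulfur bond. Her vesicles were acidic inside, so the drug accumulated there and was activated by the ordinary gastric route, which gives disulfides. The practical can go ahead. Students should incubate matched portions with and without DTT, assay both, and express the recovered activity relative to drug-free vesicles that were frozen and reduced in the same way.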